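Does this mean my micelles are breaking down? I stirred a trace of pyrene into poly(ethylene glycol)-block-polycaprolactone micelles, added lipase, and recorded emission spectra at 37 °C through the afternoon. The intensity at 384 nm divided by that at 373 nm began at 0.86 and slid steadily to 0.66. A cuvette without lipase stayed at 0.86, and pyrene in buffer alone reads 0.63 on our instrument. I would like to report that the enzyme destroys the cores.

Your intact micelles read 0.86, well above your buffer value, so the pyrene really did start in a less polar environment. The usual interpretation applies: I_III/I_I falls as the cores disappear and the probe meets water.

The starting value is worth a look because poly(ester amide) nanoparticles with pyrene attached to the chain ends behave differently. They can read about 0.6 while intact, which is already water-like. Hydrolysis then raises the ratio by roughly a tenth, sometimes with a partial decline afterwards, so their rates are compared by time to the peak. Your free probe starts far from the water value and moves steadily towards it, so you need none of that.

Plot the ratio against time alongside the lipase-free control, with your buffer value as a reference line. Repeat the run, keep the temperature fixed, and report the fall as enzyme-dependent loss of hydrophobic cores. The ratio is not a linear measure of polymer lost. If you also want to claim chain cleavage, confirm it by size-exclusion chromatography or mass spectrometry.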